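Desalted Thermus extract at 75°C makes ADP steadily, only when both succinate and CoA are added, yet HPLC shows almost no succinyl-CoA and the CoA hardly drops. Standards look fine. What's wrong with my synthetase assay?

Probably nothing is wrong with the enzyme. Succinyl-CoA hydrolyses rapidly at 75°C because its free carboxylate attacks its own thioester. This regenerates succinate and CoA, so ADP accumulates while CoA simply cycles. A thioesterase in the extract could add to the loss.

To check, incubate 0.2 mM succinyl-CoA in assay buffer at 75°C with and without extract, omitting nucleotides, and sample at 0, 0.5, 1, 2 and 5 minutes. Similar decay means chemical hydrolysis, while faster decay with extract suggests an enzymatic contribution. Also spike an already quenched sample to test recovery. Quench in cold acid and inject promptly.

For routine rates, use ADP formation, subtract the blank without CoA, and confirm proportionality to extract. Measure it by HPLC, or with pyruvate kinase and lactate dehydrogenase after stopping and neutralising, since the usual rabbit enzymes won't survive 75°C. Watch for AMP, because adenylate kinase can make you underestimate ADP.

For evidence of succinate activation, include about 0.4 M freshly neutralised hydroxylamine and read the trapped hydroxamate at 540 nm with acidic ferric chloride. To see succinyl-CoA itself, try more extract for 30 to 60 seconds at 45 to 50°C.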